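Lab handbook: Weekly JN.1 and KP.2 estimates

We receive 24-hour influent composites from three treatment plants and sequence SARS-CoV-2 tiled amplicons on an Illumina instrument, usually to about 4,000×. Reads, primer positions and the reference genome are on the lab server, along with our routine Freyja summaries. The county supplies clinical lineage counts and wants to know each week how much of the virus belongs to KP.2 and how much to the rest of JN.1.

1. **Fit individual genomes (haplotypes) before summing by lineage.** Freyja gives each lineage one barcode, but circulating JN.1 genomes carry extra mutations, some shared with KP.2, so abundance can shift between them. Depth checks and bootstraps miss this reference mismatch. Give WEPP the reads, primers, reference and a complete, lineage-labeled mutation-annotated tree covering the sampling dates, including inferred ancestors. It automates the fitting below.

2. **Mask likely errors.** These are bases below Phred 20 and Illumina alleles below 0.5%. Group haplotypes differing only at uncovered sites, since the reads cannot separate them.

3. **Place reads by parsimony.** Weight each by 1/[(1 + mismatches) × number of equally good placements], so ambiguous reads count less.

4. **Select up to 300 nodes.** Score each as summed read weight times the square root of the genome fraction those reads cover. Take the best, subtract its reads from other scores to avoid double counting, and repeat.

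5. **Fit proportions.** Add neighbors to reach about 5,000 candidates, then minimize depth-weighted absolute differences between observed and predicted allele frequencies.

6. **Prune gradually.** Merge haplotypes below 0.5% into their nearest candidate, rarest first, and refit. Dropping them together could erase a real cluster.

7. **Recover near misses.** Add neighbors within two mutations of survivors, then fit and prune until stable, for at most ten rounds.

8. **Sum into nonoverlapping groups.** Include aliased descendants. Pool the groups if indistinguishable haplotypes span them, because the split is then unsupported.

9. **Flag unexplained alleles.** Require a weighted residual over two standard deviations from the mean, depth above 60% of average, and frequency error above half the observed frequency. These suggest missing variants, poor selection or artifacts.

10. **Validate the split.** Compare with county cases, allowing about a week's lag. Simulate known mixtures of real genomes, because lineage roots would hide the mismatch.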